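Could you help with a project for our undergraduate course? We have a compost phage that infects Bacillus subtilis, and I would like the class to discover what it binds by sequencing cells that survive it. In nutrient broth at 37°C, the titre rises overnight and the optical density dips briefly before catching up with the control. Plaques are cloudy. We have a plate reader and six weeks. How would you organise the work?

A bacterium can carry intact receptor genes yet display too little receptor to be killed. Such cells could dominate your broth, leaving students to sequence unchanged genomes.

Spend the first week finding conditions that clear the parent. Compare broth with a minimal medium that supports your strain. Follow 10⁵ CFU/mL for 24 hours, with and without an equal number of phage. Divide the infected curve's area by the control's, and choose a low ratio with visible clearing. Keep that medium from preculture through the final test.

Next, challenge exponential cells in 90 wells, each containing 10⁸ PFU in 200 µL. Begin with 10⁴–10⁵ cells per well, allow up to 48 hours, and adjust the inoculum until 20–80 wells remain clear. Streak independent survivors three times, confirm resistance, and sequence them with the parent. Test candidates by adsorption and complementation.

The supporting evidence comes from Pseudomonas and is mixed across labs, so pilot this yourself. Cloudy plaques can also indicate lysogeny, so check the reads for phage DNA.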